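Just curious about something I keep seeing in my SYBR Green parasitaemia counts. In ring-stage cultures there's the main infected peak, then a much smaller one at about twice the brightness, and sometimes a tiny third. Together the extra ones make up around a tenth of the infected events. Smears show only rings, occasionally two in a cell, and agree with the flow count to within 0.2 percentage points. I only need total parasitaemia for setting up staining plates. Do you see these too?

Those peaks are normal in SYBR Green counts of ring-stage cultures. Each ring carries one genome, so red cells containing two or three rings appear at about two or three times the brightness. That fits the double infections on your smears, and a tenth of infected events is unremarkable, particularly in static culture.

For total parasitaemia, draw one gate around all the positive peaks and divide by the total red cells, keeping your usual singlet gate. Count each event once, just as you would score a multiply infected cell once on a smear. With agreement within 0.2 percentage points, you can go ahead and set up your plates.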